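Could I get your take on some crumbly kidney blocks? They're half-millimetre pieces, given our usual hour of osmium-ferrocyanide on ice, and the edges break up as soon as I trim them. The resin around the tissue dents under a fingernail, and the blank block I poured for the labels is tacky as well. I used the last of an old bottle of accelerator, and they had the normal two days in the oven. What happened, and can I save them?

The old accelerator has most likely gone off. The tacky blank shows that the resin itself hasn't cured, so your tissue processing is unlikely to be responsible. A measuring or mixing error comes next, followed by a cool oven. The blocks may well be recoverable.

1. Check the oven with a separate thermometer, and cure a carefully weighed blank made with new accelerator. If it hardens, the old accelerator or that mix was at fault. If it stays soft at the right temperature, replace the other components too.
2. Meanwhile, give the blocks another two or three days at 60 to 70 °C. Let them cool before testing, since warm epoxy feels softer. If they resist a fingernail, try a semithin section on a glass knife.
3. If they stay soft, cut away the surrounding resin and soak one piece in several changes of propylene oxide or dry acetone over a day. Reinfiltrate through graded fresh resin, leave overnight in pure resin and cure for 48 hours at 60 °C. Section it before committing the rest, as partly cured resin won't dissolve completely.
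4. If that fails, process any remaining fixed tissue.

Date the new accelerator and keep it tightly capped, because moisture spoils it. Check any other blocks made from the end of the old bottle before they meet a diamond knife.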